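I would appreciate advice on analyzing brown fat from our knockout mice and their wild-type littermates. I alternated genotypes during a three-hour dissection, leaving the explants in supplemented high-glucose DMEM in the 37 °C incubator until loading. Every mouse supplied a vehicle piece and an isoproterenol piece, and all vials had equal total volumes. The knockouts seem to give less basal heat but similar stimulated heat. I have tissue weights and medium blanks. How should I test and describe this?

Analyze this as an ordinary genotype comparison. A low baseline with preserved stimulated output can be a storage artifact when brown fat has spent hours on ice, even if it was rewarmed. Your explants waited in nutrient medium at 37 °C for three hours at most, well within the six hours over which basal output stays close to fresh. They were never chilled, so that explanation does not apply.

1. Leave out the first 45 minutes or so, and select one window for all vials before the cumulative heat curves flatten.
2. Subtract the medium blank and divide by tissue mass in grams.
3. Fit log heat per gram against genotype, treatment and their interaction, with mouse as a random effect.
4. Report the knockout-to-wild-type ratios for basal and stimulated heat, with confidence intervals. The interaction tests whether the fold response differs.

If the intervals support your impression, say that knockout explants have lower basal heat and similar stimulated output. Any larger fold response then follows from that lower baseline. Your handling gives no reason to repeat the experiment.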